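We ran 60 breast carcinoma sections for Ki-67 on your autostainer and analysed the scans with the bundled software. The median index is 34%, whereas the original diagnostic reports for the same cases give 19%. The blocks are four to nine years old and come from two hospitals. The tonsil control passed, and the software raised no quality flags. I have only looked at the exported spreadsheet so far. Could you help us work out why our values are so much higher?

The likeliest cause is that the software counts faint nuclei or non-tumour cells that the pathologists ignored, but the spreadsheet cannot settle that. A passing tonsil and no flags do not validate the scoring, and block age usually lowers Ki-67.

Open the overlays for the five most discrepant cases and five that agree, and check these in order:

- If barely tinted nuclei or background are called positive, recalibrate the threshold with a pathologist.
- If lymphocytes or in situ carcinoma are included, restrict analysis to invasive tumour cells.
- If pale blue nuclei are missed, the denominator is too small. Adjust detection sensitivity or strengthen the counterstain.
- If the software selects hotspots while the reports gave averages, match the methods.

Then have a pathologist blindly count about 500 tumour cells in the same regions. Counts near the original values implicate the software. Counts near yours point to staining, sampling or the original visual estimates, so retrieve some original slides and score them identically, checking the clone and whether they were cores or resections.

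Also plot the paired differences by hospital, since an offset at one site suggests local practice. If your stain proves more sensitive, the original clinical cutoffs will not transfer without validation. Send us a few overlays with the clone, retrieval protocol and analysis settings if it remains unclear.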